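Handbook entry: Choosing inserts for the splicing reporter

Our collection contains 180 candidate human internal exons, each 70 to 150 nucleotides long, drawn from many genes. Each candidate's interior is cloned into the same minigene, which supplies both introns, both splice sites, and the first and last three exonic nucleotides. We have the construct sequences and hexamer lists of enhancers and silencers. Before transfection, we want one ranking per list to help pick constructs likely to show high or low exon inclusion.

Rank these constructs by ordinary motif density within the exon.

Exon-only density can mislead when candidates sit at different genomic locations, because a favorable value may merely reflect the neighborhood. In that setting, one compares exonic coverage, De, with coverage in each candidate's own flanking introns, Di, using (De − Di) / max(De, Di). Here the minigene supplies the introns, so Di is identical throughout. For any fixed Di above zero, the formula gives exactly the same order as De, and there is nothing to gain from calculating it.

1. Extract each insert in the orientation in which it is transcribed, because the motifs act in the RNA. Do not retrieve its native introns, which are absent from the reporter transcript.
2. Leave out the three vector-derived nucleotides at each end of the exon, because they form part of the splice signals.
3. Scan the insert with the enhancer list and then with the silencer list. Prefer lists merged from several sources, since any single source misses some motifs.
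4. Mark every position that falls within a match, counting it once per list. This keeps overlapping hexamers from inflating the total.
5. Divide the number of marked positions by the length scanned, so that long inserts have no automatic advantage.
6. Sort enhancer coverage from high to low and silencer coverage from low to high. Constructs near the top of both rankings are the best prospects for inclusion, and those near the bottom of both are the best prospects for skipping.
7. Transfect constructs from both ends and the middle, alongside known included and skipped controls, and measure inclusion by RT-PCR. Coverage ignores motif strength and RNA structure, so expect exceptions.
8. Record the rankings as predictions for this reporter, because an exon may behave differently in its own gene.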